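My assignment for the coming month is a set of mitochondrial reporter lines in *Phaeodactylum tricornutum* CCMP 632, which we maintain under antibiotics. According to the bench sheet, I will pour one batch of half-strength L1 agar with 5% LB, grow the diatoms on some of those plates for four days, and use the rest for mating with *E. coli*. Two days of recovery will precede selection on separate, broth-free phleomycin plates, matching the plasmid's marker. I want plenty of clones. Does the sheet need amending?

The loss I would watch for comes from raising recipients on plain mineral agar and letting them meet LB only at mating. In antibiotic-maintained CCMP 632, that gives less than half the cell harvest, and less than half the colonies per cell, compared with four days of growth on 5% LB. It is an easy omission, since an alga grows on light and minerals alone.

Here, though, the growth plates and mating plates come out of the same flask. My diatoms will have had their four days with broth before they see a donor, so there is no missing gain to recover. That is true however LB produces its effect.

The reporter plasmid gives me no reason to alter the medium or set up a comparison. The two-day recovery is right, and the selection plates properly leave the broth out. I'll pour the batch on Monday morning, inoculate that afternoon, and mate on Friday, exactly as the sheet says.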